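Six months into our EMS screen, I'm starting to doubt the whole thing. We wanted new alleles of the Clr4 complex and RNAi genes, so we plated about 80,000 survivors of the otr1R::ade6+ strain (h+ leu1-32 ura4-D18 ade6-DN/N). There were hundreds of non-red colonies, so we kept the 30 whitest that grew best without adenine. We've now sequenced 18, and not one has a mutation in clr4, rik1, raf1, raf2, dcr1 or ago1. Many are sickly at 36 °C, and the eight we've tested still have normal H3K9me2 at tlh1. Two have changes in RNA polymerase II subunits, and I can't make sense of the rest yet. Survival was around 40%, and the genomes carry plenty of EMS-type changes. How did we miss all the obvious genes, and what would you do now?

You probably lost them when you kept the whitest, best growers. With ade6-DN/N, RNAi mutants and even clr4∆ are typically pink, although they look nearly white with ade6-M210. Whiter colonies and better growth without adenine don't mean more complete heterochromatin loss, so your cut favored other kinds of mutant. The shade varies between labs, so check this first by plating clr4∆ and dcr1∆ made in your parent beside your 30. Your mutagenesis sounds fine.

I'd consider three explanations for the isolates you kept:

1. Many may be real silencing mutants affecting transcription or chaperones, which can be nearly white in this background. That fits the sickness at 36 °C, though some could be EMS passengers. Alleles of rpb2, rpb7 and several splicing factors impair centromeric silencing, so keep the two polymerase isolates. Normal tlh1 H3K9me2 argues against a dead Clr4 complex, but RNAi mutants retain it too.
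2. Some may have restored native ade6+ by recombination with the reporter, or rearranged the reporter out of heterochromatin. Check your existing reads for loss of the DN/N deletion junction and for altered reporter junctions or coverage, which routine variant calling can miss. Confirm by PCR.
3. A few may have target lesions you missed. Inspect coverage across those six genes, and check rdp1, hrr1, cid12, chp1, tas3, arb1, arb2, stc1 and cul4.

Go through the reads, then measure dg/dh RNA in all 30 beside the parent, clr4∆ and dcr1∆. Normal levels point to reporter escape or a pigment defect, while high levels identify mutants worth pursuing. Backcross those to an h- ade6-DN/N reporter strain and see whether color, temperature sensitivity and the candidate mutation segregate together.

For the alleles you originally wanted, return to the pink colonies if you still have them. Otherwise, repeat the screen at the same EMS dose, starting from several independent red colonies. Plate your clr4∆ and dcr1∆ controls on the same medium and pick pinks that match them, leaving the near-whites, without ranking by growth on adenine-free plates. Give lower priority to isolates that are markedly slow or temperature sensitive on rich medium.

Before sequencing more genomes, require an intact DN/N allele and raised dg/dh RNA. Measure tlh1 RNA too, since it rises strongly without a working Clr4 complex but stays low in RNAi mutants. Sensitivity to thiabendazole at 10 to 15 µg/mL is a cheap way to prioritize, though weak alleles may not show it.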